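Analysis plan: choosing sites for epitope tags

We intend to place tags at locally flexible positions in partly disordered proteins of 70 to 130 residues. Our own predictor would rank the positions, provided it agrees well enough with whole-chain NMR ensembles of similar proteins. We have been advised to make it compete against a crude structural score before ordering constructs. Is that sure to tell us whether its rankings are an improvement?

Rationale. Yes, a clear paired win establishes better ranking of ensemble spread than the crude score gives. Without the comparison, we could adopt a model that adds nothing. Even IUPred, DISOPRED3 and PROFbval fail to significantly outperform the ordering coil > strand > helix. A win will not identify the signal responsible, and merely separating tails from other coil could produce one.

Procedure. The comparator will be PSIPRED output coded as helix = 1, strand = 2 and coil = 3. In each held-out protein, both scores will be Spearman-correlated with per-residue RMSD, averaged over independently superposed, sliding 10-residue windows. We will report the median within-protein difference with a confidence interval and Wilcoxon signed-rank test. Whether this comparator can replace adjustment for predicted disorder and terminal distance is untested, so we will make both adjustments too. A median correlation around 0.7 will mark the realistic high end.

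Decision. We will prefer our model for ranking sites only after a clear win. A wide, inconclusive interval will trigger a larger benchmark before we order constructs.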